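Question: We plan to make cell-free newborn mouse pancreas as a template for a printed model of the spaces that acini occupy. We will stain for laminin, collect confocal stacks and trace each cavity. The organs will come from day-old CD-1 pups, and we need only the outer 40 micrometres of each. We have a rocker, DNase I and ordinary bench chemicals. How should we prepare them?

Best answer: Antibody penetration is the usual concern with whole mounts, but it should hardly limit you at 40 micrometres.

I would think harder about measuring a cavity after taking out what fills it. That works only if the walls can stand alone. Where they lean on their contents, emptying them changes the very shape you came to record.

Your walls are immature matrix, which probably relies on its cells for support. Even 20 minutes in 10 mM NaOH leaves newborn pancreas dense and collapsed, with interrupted basement membranes. Laminin will still stain, so you could trace a bright, convincing image and print cavities much narrower than any acinus.

Stabilize the matrix while the cells are still inside. Agitate freshly dissected organs for 5 minutes at room temperature in the crosslinker EDC, freshly made at 5 mM in 0.1 M MES, pH 4.7. Unlike aldehydes, it is thought to stay outside intact cells, and they remain removable. Follow with acetone for 2 hours, changed halfway, 10 mM NaOH just until transparent, and about 500 U of DNase I for 2 hours at 37°C. Rinse thoroughly in ultrapure water after each treatment, then wash for three days in PBS with antibiotics. The evidence for preserved shape is qualitative, so compare your cavity widths with laminin outlines in native pancreas before printing.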